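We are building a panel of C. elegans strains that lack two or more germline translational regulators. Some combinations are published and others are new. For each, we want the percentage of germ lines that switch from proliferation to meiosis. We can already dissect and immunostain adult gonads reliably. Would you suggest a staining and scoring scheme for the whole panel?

A meiotic stain depends on both the cell's state and its ability to produce the antigen, and removing RNA regulators can uncouple the two. In gld-1 gls-1, meiosis begins with HIM-3 undetectable, so the familiar HIM-3/REC-8 pair can suggest a false block. The cause is unknown and the evidence covers one allele combination. Test each new strain directly, since even close relatives may differ.

1. Dissect about 24 hours after mid-L4. Stain with DAPI and antibodies to REC-8, HIM-3 and specifically phosphorylated SUN-1, splitting batches if needed.
2. Moving proximally, seek a steep decline in nucleoplasmic REC-8 together with crescent nuclei.
3. Accept entry when the region beyond shows envelope phospho-SUN-1, with or without HIM-3 or pachytene. Scattered stained nuclei may simply be mitotic.
4. Record no entry only when REC-8 stays nucleoplasmic throughout and both meiotic shapes and markers are lacking.
5. If only a marker disagrees, try an independent one before deciding.

Include wild type, gld-3 nos-3 as a negative, and GLH-2 for penetration, but let agreement among readouts settle each call. List the markers beside each percentage.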